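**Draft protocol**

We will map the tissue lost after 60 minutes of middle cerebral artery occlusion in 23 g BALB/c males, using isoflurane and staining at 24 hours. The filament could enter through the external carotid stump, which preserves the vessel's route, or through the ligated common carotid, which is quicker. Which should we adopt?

**Comments**

The quicker route disables something with several dependants, so side losses may be mistaken for the intended one. Similarly, replacing one cysteine in bacterially made AMPK also removes a phosphate needed for normal drug responses, possibly by preventing oxidation.

In C57BL/6 mice, carotid closure can add posterior cerebral artery infarcts, roughly doubling lesions. Results across labs are mixed, and for BALB/c this is a suspicion, but your map could come out too large. Take the stump route.

1. Keep the common carotid open throughout.
2. Tie the pterygopalatine artery temporarily to limit collateral flow.
3. Start with a 1.5 mm coating, seeking a Doppler drop above 80%.
4. Pilot both routes, comparing hippocampal and thalamic sections to see whether closure adds infarcts in this strain.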